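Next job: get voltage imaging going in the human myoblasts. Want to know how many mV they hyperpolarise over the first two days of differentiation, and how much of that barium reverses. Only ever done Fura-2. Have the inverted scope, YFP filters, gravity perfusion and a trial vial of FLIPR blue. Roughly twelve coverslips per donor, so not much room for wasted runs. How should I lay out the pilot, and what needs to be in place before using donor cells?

I'd develop the method on spare myoblasts or C2C12, then compare days 0, 1 and 2, calibrating every coverslip. Unlike Fura-2, this dye is not ratiometric, so raw brightness cannot be compared between days.

1. Check the optics and loading. YFP filters are suitable. Start at the kit's recommended concentration, load for 30 minutes and image every 5 to 10 seconds in dim light. Keep identical dye in every solution, because it washes out. Check that your vial covers the perfusion volume.

2. Establish a stable baseline. Aim for ten flat minutes at constant temperature, with no jump on switching between identical solutions. Use about 1 mL per minute through a small chamber.

3. Prepare HEPES saline without phosphate or sulphate, which precipitate barium. Test 10, 100 and 500 µM barium on differentiating cells and use the lowest fully effective dose, since Kir2.1 is the likely target and higher doses lose selectivity.

4. Work out the calibration. Use 2 to 5 µM gramicidin in sodium-free NMDG solutions with about 3, 15, 30, 60 and 140 mM potassium. Calculate voltages from the Nernst equation, assuming 140 mM inside. Potassium steps alone would mislead, because undifferentiated myoblasts follow potassium poorly. Avoid valinomycin, which interacts with oxonol dyes.

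   Fit ln(F/F0) against ln(potassium) above 10 mM, where F0 is baseline fluorescence. Expect a slope, the magnitude of the dye's apparent charge, around 0.6 to 0.7 at room temperature, though myoblasts in gramicidin may differ. Well below 0.6, potassium may not dominate and changes could be overestimated twofold or more, so verify by patching first. Avoid Goldman calculations with borrowed permeabilities, which can inflate the apparent charge to 1 or more and underestimate changes.

5. Rehearse the full run of baseline, barium, washout and calibration, waiting for each plateau. Subtract background and analyse individual cells, since only some may hyperpolarise. Gramicidin sticks to plastic, so use a separate line and clean the chamber with ethanol.

6. Move to donor cells once three practice runs give similar, plausible calibrations and a reversible barium response. Use three coverslips per day, leaving three for vehicle controls or failures. Match plating density, and treat the donor as your replicate.

Report the day 0 to day 2 shift alongside how much larger the barium depolarisation becomes. These millivolts are estimates, so check a few cells by perforated patch, and switch to patching if the calibration proves unreliable.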